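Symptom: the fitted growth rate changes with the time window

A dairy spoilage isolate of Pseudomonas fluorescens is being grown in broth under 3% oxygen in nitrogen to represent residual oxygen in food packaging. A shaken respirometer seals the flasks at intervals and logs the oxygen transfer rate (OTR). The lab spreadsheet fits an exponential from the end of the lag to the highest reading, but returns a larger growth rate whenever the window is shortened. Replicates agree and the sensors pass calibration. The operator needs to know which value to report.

The window probably includes hours of restricted growth. Fitting up to the plateau works in air, where the rise normally ends abruptly. At 3% oxygen, expect the curve to ease into its maximum.

A given uptake removes seven times as large a share of the headspace oxygen as it would in air. Oxygen falls during each closure and can also sink from cycle to cycle as respiration increases. This lowers the saturation concentration C* in OTR = kLa × (C* − C), where kLa is the transfer coefficient and C is dissolved oxygen.

1. Correct the fit first. Plot ln(OTR) against time and keep only the straight segment. Report its slope, and mark the end of unrestricted growth where the readings fall persistently below the line.

2. Open the raw oxygen signal and look for deepening dips and a sinking baseline.

3. Estimate the relative dip as OTR × broth volume × sealed time × RT / (oxygen partial pressure × headspace volume). With OTR in mol/L/h, volumes in litres, time in hours, temperature in kelvin and pressure in bar, R is 0.08314. Even a small result does not justify fitting through the bend.

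4. Compare the plateau with kLa × C* for the feed. It should be near, or somewhat below, one seventh of the capacity in air under identical conditions.

5. Repeat with half and double the broth volume. An earlier bend and lower plateau in the fuller flask point to oxygen transfer.

6. Before blaming the broth, increase the suspected nutrient and see whether the bend shifts. Rounding alone does not establish a shortage.

This expectation rests on limited work with a methane-oxidising organism. Depletion is only a likely contributor, and the isolate's oxygen affinity may also matter. Run a parallel flask on air to see whether the corner sharpens.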